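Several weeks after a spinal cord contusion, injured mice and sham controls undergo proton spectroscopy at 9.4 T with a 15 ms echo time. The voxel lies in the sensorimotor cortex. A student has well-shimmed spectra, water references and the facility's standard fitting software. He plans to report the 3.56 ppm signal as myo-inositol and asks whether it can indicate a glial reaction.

**Question 1. When would his assignment be doubtful, and is it doubtful here?**

It would be doubtful in mouse lumbar grey matter, where abundant glycine overlaps myo-inositol and appears to dominate the peak. Although these animals have cord injuries, their spectra come from cortex. Glycine is low in forebrain, so his assignment is appropriate.

**Question 2. How should he compare the groups?**

He should run the ordinary sequence-matched brain fit through 4.2 ppm, look over the residuals and keep estimates with Cramér-Rao bounds up to about 15%, stating how many mice qualify per group. After confirming that creatine holds steady relative to water, he can compare myo-inositol/creatine between injured and sham animals. He needs no special experiment to separate out glycine.

**Question 3. What could he conclude from a higher value in injured mice?**

A well-fitted increase across myo-inositol's resonances would mean raised cortical myo-inositol, which is compatible with a glial reaction. As with any indirect marker, confirming the cellular change takes separate evidence, such as staining for astrocytes and microglia.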